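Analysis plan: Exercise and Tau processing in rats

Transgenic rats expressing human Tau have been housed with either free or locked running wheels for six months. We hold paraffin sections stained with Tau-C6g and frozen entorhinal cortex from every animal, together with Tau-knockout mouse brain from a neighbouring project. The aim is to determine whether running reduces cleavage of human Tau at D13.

The primary readout will be a denaturing Tau-C6g blot. Section scores cannot demonstrate cleavage, because this antibody stains epitope-free mouse brain in paraffin, and rats may behave similarly. Each gel will carry recombinant human Tau (200 ng), both intact and digested with active Caspase-6 (330 ng, 37°C, one and four hours). Provided the digest is detected, Tau-sized bands absent from intact-standard and knockout lanes will count. Missing bands will be classed as indeterminate and never as protection, since blots can overlook cleaved brain Tau. Performance in rats is unverified, so we will also test digested rat extract.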